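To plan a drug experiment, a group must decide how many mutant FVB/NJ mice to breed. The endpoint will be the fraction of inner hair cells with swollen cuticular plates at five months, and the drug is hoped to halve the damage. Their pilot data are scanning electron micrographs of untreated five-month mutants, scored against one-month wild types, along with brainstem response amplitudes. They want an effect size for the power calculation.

Start with how a cell gets flagged. It may be diseased, or it may have changed normally, since wild-type FVB/NJ plates can become enlarged and knobbed by about four months despite good hearing.

Let d be the diseased fraction and a the chance that a healthy cell is flagged. Assuming all diseased cells are caught, the flagged fraction is

f = d + (1 − d)a.

Using f as the damage rate assumes that a is zero, which one-month controls cannot establish for five-month cells. If healthy mutant cells age like wild-type cells, then

d = (f − a)/(1 − a).

Halving d therefore lowers f by (f − a)/2. Planning for a drop of f/2 overstates the effect and can leave too few mice. The procedure follows from this.

1. Measure a in five-month wild types of matching background and cochlear position. It cannot be borrowed, because the normal change is known from one colony, without firm dimensions or onset.
2. Reduce a by resetting criteria from those controls, recording area and knobs separately at a fixed angle. Then rescore both groups.
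3. If the surfaces overlap heavily, loose criteria push a toward one and strict criteria miss disease, so the formula fails. Use transmission electron microscopy of radial sections. Healthy plates stay uniformly dense, while diseased ones may be broken or displaced sideways under a protruding apex.
4. Corroborate by confocal imaging. Normal plates have even actin and spectrin, except at the old kinocilium site, with microtubules around them. Central gaps holding microtubules signal remodeling, though this needs verifying beyond two months.
5. Calculate affected fractions separately for plates and bundles, and plot each against amplitude loss at the corresponding frequency, since better plates need not mean better hearing.

Base the power calculation on the rescored difference and its variation between mice.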